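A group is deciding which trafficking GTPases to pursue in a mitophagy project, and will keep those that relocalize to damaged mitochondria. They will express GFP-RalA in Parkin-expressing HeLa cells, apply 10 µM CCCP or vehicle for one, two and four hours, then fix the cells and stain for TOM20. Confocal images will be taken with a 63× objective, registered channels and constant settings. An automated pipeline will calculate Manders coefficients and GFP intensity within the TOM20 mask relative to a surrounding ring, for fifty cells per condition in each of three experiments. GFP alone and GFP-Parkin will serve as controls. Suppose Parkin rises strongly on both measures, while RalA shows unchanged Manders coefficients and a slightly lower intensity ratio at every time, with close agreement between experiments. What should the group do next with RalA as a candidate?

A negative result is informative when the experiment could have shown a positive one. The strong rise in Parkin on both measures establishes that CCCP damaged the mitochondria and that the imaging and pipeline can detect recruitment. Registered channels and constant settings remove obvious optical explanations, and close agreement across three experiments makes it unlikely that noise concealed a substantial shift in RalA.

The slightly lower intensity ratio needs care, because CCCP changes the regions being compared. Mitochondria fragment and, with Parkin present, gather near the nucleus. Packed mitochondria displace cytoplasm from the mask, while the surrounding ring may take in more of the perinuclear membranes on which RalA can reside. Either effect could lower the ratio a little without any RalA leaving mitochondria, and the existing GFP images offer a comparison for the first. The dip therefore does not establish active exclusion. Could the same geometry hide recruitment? It could if RalA arrives while still attached to those membranes. A vesicle that stops beside a mitochondrion may put most of its light outside the TOM20 mask and into the ring. The Manders coefficients would then barely move, and the ratio would fall because recruited protein was being counted as background. That fits the result, and it would recur in every experiment. Parkin binds the outer membrane itself, so its rise validates the pipeline only for proteins that coat mitochondria.

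These measures therefore cannot separate accumulation beside mitochondria from incidental crowding near the nucleus, but the existing images can help. The group should keep RalA as a candidate, draw intensity profiles across mitochondria to look for offset peaks, and measure distances from RalA puncta to the nearest TOM20 edge in CCCP and vehicle cells. Since clustering alone could shorten those distances, they should compare them with distances for puncta randomly repositioned within the same region of the cell.

A CCCP-dependent gain in proximity beyond that expected from crowding would justify pursuing RalA, although it would not prove contact. They should set it aside only if that analysis also shows no recruitment.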